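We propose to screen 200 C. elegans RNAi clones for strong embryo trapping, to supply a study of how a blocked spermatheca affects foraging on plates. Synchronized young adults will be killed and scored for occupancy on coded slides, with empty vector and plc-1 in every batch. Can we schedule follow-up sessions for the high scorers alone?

Variable RNAi between batches is the familiar objection, and the repeated controls address it. I also considered that an endpoint can stay normal when a second process makes up for the damaged one. Body movement possibly does this for weak spermathecae, since a knockdown can have normal occupancy yet fail transit in immobilized animals. That costs a screen something when its purpose is to find every regulator of contraction.

Your foraging study, however, needs worms whose spermathecae stay blocked while they move about. A clone that traps embryos only under restraint would be useless to you, and the count measures trapping in just the condition you need. The schedule is sound. Rank clones against their batch controls, and book follow-up only for those with strongly raised occupancy.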